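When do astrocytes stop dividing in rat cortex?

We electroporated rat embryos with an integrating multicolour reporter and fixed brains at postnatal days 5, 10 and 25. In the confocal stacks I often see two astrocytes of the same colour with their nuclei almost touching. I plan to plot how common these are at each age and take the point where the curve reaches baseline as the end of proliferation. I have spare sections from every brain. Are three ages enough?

Best answer: Counting touching sisters as new divisions is the natural approach, but it assumes that they always move apart promptly. In mouse cortex, separation slows along with division, and some sisters apparently stay together. Roughly a fifth of labelled astrocytes are in such doublets both in the first week and at three weeks, when division has almost ended. Your curve may never reach baseline, however many ages you add.

Stain your spare sections for Ki67 and plot the positive percentage of labelled astrocytes per rat. Use that curve to time the decline.

Separately, score sisters, meaning nearby cells sharing a rare colour, whose centres lie within one mean nuclear diameter in 3D. Report 100 × cells in doublets / labelled astrocytes scored as a measure of arrangement.

The mouse evidence is limited and may not transfer to rats. To check, give EdU 24 or 48 hours before fixation at both younger ages and measure distances between positive sisters. A smaller gain in spacing in the older pups would indicate slowing separation.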